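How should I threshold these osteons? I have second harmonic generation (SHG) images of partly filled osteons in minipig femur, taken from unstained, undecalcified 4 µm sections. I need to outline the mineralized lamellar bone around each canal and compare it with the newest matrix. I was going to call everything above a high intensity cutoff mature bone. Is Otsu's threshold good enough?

Deep osteoid tends to outshine the mature bone beside it in thin undecalcified sections, despite holding far fewer fibrils. Molecular order is enough for SHG, and mineral possibly dims the bone. Any high cutoff could therefore select unmineralized matrix as your "mature bone."

Get the outline from mineral instead. Take the very sections you imaged for backscattered electron imaging or calcium mapping. The osteoid ring is only around 8 µm wide, so a serial section won't do. Overlay the images by matching osteocyte lacunae, because the soft canal lining may vanish in backscatter. Draw the front where mineral ends, and provisionally call the adjoining ring with SHG but little mineral deep osteoid. Some forming osteons may lack it.

Then divide osteoid intensity by bone intensity, subtracting background from each. Choose unsaturated neighboring patches with similar lamellar orientation, outside the roughly 10 µm mineralization gradient. Expect more than one, but check each animal, since the supporting evidence is limited. Any claim about fibril content needs something independent, such as transmission electron microscopy.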